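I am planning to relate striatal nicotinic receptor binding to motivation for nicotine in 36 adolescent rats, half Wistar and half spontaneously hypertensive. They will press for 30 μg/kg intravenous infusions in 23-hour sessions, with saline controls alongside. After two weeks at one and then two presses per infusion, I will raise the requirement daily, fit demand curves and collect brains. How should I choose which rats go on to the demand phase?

Advance more than the early passers. In this preparation, some rats take considerable nicotine without favoring the active lever, then discriminate as the requirement climbs. Dropping them would confine your receptor correlation to early discriminators. Counting them also narrows the hypertensive strain's acquisition deficit.

Beforehand, fix a cutoff for substantial intake and a scoring window for escalation. Score the last three consecutive low-requirement sessions. Passing takes an average active-to-inactive ratio of at least 2:1 and mean infusions above the upper 95% confidence limit of the saline mean for those sessions. Advance the passers and the substantial takers that miss only the ratio. Those reaching 2:1 during escalation are late acquirers, and their demand data enter your correlation.

Is this sure to work? Late discrimination does occur under your conditions, and the procedure is workable. The saline limit, though, is only a first try at the advancement cutoff, to be adjusted for your preparation. Nor is the later count necessarily truer, since retesting failures can only add passes. Keep those rats running, and publish both counts by strain beside every animal's intake.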